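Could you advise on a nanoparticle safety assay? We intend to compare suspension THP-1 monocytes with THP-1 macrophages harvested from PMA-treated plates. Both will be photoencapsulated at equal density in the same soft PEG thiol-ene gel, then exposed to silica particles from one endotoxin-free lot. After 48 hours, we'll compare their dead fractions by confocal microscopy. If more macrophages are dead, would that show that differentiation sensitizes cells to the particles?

Endotoxin is the first thing a reviewer would raise, but your choice of lot deals with that.

Notice, though, that two different kinds of cell go through a demanding preparation before the test begins. Identical handling doesn't ensure identical harm. If a change in state could alter sensitivity to your test substance, it could also alter sensitivity to the preparation.

In this assay, that preparation is photoencapsulation. THP-1 macrophages taken off plastic can show heavy losses under conditions that monocytes withstand, even when they look healthy going in. The cause is probably radical sensitivity, although harvesting injury and unsuitable ligands haven't been excluded. Those deaths would be charged to the silica, exaggerating precisely the difference that you're looking for. Your result could appear even with harmless particles.

To make it interpretable, put every cell into the gel as a monocyte. Then give half of the gels 200 nM PMA for 72 hours in RPMI with 10% serum, leaving the rest untreated. Wash all of them at least twice, and confirm differentiation by CD11b and CD68 staining in spare gels. Because the evidence across laboratories is inconsistent, check baseline survival yourself in particle-free gels of both kinds on days 1, 3 and 7, and at your endpoint. Then compare the extra death that silica causes in monocytes with the extra death in macrophages differentiated inside the gel.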